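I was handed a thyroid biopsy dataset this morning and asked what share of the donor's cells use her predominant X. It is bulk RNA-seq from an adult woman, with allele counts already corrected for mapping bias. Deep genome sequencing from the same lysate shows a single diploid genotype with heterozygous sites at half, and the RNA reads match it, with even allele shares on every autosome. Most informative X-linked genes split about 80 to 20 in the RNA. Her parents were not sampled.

What could stop me from treating that split as a count of cells? I would worry if I had an archive run with genotypes guessed from its own transcripts and knew nothing about the remaining chromosomes. Such runs are occasionally lopsided across the genome, with pooling, contamination and chimerism as plausible but unproven explanations. There I would fit two autosomes of about the X's size and drop the sample if either reached 0.60.

Here, though, the lysate contains one person's genome, and her autosomal alleles are evenly expressed in this very library. There is no global imbalance to account for, so I can get on with the normal estimate.

I'll take heterozygous sites from the DNA, use one well-covered SNP per gene, and leave out pseudoautosomal and escape genes. Provided ten or more remain, I'll fold each reference fraction to x = max(r, 1 − r) and fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood. I'll report μ as the approximate share of biopsy cells using one X, without saying which parent supplied it.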